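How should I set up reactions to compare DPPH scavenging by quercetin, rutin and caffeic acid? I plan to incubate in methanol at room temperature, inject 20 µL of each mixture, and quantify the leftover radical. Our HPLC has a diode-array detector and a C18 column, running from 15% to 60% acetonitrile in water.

Notice that you'll be counting a reactive species only after exposing it to new conditions. Those conditions can do chemistry of their own, depleting the form you want. Enzymologists see this when supplementary iron leaves them an isomer of an enzyme's true peroxide product, probably by breaking it open. In your case the run itself makes reduced DPPH-H, exaggerating all three compounds' activity.

Water-rich gradients can consume the entire radical peak even at 1 mM, so don't borrow a plate recipe. Run DPPH alone at 0.5–3 mM with your method, and plot radical area (517 nm) over DPPH-H area (330 nm). Choose a concentration on the plateau, which starts around 2 mM in one system. If yours agrees, mix five volumes of 3 mM DPPH with one of 3 mM antioxidant, giving 2.5 mM radical, and inject after 50 minutes.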